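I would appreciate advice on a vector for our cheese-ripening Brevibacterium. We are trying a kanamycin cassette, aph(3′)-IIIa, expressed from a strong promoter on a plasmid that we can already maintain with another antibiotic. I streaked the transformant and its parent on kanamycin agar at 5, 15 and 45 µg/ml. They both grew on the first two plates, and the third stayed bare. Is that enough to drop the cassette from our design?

Growth cutoffs like these reflect the drug, medium and dose spacing as well as the gene, so keep the cassette for now. Its enzyme also inactivates neomycin, which might select where kanamycin does not. Titrate each drug against both strains, on agar and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Seek doses that stop only the parent, subdividing below any shared cutoff, since windows can be narrower than twofold. Confirm with new, plasmid-verified transformants beside a no-DNA control, then judge each drug and medium separately.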